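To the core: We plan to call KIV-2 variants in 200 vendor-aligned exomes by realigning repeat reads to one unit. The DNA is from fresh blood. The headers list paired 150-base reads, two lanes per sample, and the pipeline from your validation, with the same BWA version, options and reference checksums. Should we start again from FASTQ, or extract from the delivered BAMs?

Reply: Fixation damage often worries people calling at low fractions, but fresh blood has never been fixed. Your plan also inherits an outside party's sorting of the reads, and no later step can bring back what a sorting left out. With KIV-2, a changed genome alignment can divide reads differently between the repeat and its neighbours, causing missed and false variants that survive realignment.

That requires something upstream to have changed, however, and your headers show that nothing has. We remap vendor data to obtain the validated initial alignment, which you already have. Extract from the delivered BAMs, using strict boundaries suited to each sample's subtype and keeping multimapping reads, then realign to one unit and call as usual.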